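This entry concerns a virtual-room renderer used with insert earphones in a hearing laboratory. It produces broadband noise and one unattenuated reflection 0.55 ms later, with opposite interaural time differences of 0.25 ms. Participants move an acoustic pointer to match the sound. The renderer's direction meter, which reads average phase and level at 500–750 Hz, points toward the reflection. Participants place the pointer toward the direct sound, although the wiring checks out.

The likely cause is the meter's narrow view. Summation cancels 625 Hz in the direct-side ear, but cancels other frequencies in the opposite ear. Level advantages that switch sides like this appear to have little overall influence, so the pointer settings are expected.

To confirm, plot 2|cos(πf(D+T))| for the direct side and 2|cos(πf(D−T))| for the reflected side over all stimulus frequencies f, where D is the reflection delay and T is 0.25 ms. If the curves repeatedly cross, report the direct side. Then set D equal to T as a control. The reflected side is now never weaker, and pointers should move there.

Average phase also misses a timing cue that favors the direct sound during envelope rises. To display it, extract instantaneous interaural time differences in gammatone bands at 0.2–1.5 kHz. Standardize each ear's envelope derivative over the overlap as z, and histogram the time differences using the two ears' 1/(1+exp(−z)) values multiplied together as weights. This model remains a hypothesis, so calibrate its output against pointer settings.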